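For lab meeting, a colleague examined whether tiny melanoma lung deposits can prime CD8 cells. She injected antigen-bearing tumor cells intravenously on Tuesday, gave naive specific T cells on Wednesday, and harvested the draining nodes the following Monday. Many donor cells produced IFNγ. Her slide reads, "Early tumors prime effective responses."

That headline credits the tumor with a response probably driven by dying injected cells. Established nodules, even small, stable ones, tend to trigger recognition in tumor-free nodes but little IFNγ.

She should keep Wednesday's transfer as a positive control and add another a week after seeding, including a noninvasive line and PCR checks of the nodes. Normal CD69 at 24 hours with weak IFNγ at five days would indicate incomplete differentiation without invasion. Not every laboratory sees this, so she should run that comparison before rewriting the slide.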